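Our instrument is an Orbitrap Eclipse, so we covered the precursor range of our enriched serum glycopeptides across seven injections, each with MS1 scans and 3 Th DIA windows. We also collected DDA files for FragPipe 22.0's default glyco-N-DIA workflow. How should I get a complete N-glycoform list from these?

A quick library result would make detectable glycoforms look absent, perhaps nearly half of them. Whatever the instrument, that workflow exports only glycans carrying UniMod identifiers, and further runs or bigger glycan databases cannot change this.

Search each DIA file directly in Byonic, deriving precursor mass and charge from MS1. Expect far fewer hits through DIA-Umpire and hardly any from MSFragger handling the files as DDA. Performance on your setup is unverified, so compare unique peptide-glycan pairs across the DDA identifications, exported library and direct search, checking Y ions for important additions.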